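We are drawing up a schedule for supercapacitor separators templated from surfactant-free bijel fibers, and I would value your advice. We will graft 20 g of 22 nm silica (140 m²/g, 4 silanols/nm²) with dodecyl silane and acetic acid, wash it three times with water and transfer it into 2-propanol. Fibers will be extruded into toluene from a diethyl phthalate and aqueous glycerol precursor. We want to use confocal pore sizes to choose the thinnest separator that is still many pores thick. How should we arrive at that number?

The natural first move is to make fibers from the washed particles, measure the pores and multiply. That could leave you with a separator about ten times thicker than your criterion requires. Three washes leave the dispersion near pH 3, and at 13% grafting this gives pores up to around 10 µm. Raising it to pH 8 brings them below 1 µm, presumably through extra negative charge that accompanies the particles into the alcohol. Here is what I would do.

First, target 13% grafting. Moles of silane equal target fraction × mass × specific area × silanol density / Avogadro's number, which gives 0.12 mmol/g, or 2.4 mmol for your 20 g. React in ethanol, water and acetic acid at 70 °C.

Second, and most important, follow the three washes with 0.1 M NaOH until the aqueous dispersion reads pH 8. Stopping at pH 7 leaves central pores of several micrometers at this coverage, and going past pH 10 dissolves silica. Rely on the meter, because dried-film contact angles scarcely respond.

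Third, centrifuge and redisperse in 2-propanol twice, reaching 30–40 wt% solids. Make the precursor with 16 wt% particles and liquids near 43.4% 2-propanol, 20.8% diethyl phthalate and 35.9% aqueous glycerol (30 wt%) by volume, then extrude into toluene.

Fourth, move a few fibers, for imaging only, into hexane containing 5 vol% pentanol and saturated with cetyltrimethylammonium bromide and Nile Red. They can fall apart in plain hexane. Measure from the axis to the surface so that a fine rim does not mislead you.

Finally, measure the aligned water cavities separately. They remain within the fine network, and you do not want one spanning your separator.

Set the thickness from the pH 8 fibers, using their coarsest region and leaving a margin for those cavities.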